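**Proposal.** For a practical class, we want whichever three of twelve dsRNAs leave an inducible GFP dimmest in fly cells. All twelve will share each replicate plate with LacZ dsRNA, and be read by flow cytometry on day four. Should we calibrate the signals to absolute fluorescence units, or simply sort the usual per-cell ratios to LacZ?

**Review.** Plate-to-plate variation is the obvious concern, but every candidate appears on every plate.

More interesting is that the sole reference is an active treatment, which can make real effects look small. Thus a fungal gene knockdown in mouse lung is understated when compared with the brain, where the fungus can also fare badly, probably from overexpression. LacZ dsRNA can similarly dim a reporter, possibly by silencing a host gene, and disguise losses as "no effect".

That matters when a conclusion depends on the size or absence of a loss. You need only an order. Dividing twelve signals by the same positive number preserves that order, even if the number is too low. Absolute units would add nothing either. Sort the LacZ ratios and take the lowest three.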